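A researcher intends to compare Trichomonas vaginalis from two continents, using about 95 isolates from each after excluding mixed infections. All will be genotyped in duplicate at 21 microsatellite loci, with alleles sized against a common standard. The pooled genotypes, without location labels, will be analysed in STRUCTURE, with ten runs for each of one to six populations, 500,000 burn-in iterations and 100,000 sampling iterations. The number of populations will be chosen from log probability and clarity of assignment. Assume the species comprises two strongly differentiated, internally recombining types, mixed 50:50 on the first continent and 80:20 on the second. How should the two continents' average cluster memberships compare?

A continent's average membership is the mean of its isolates' assignments, so it should track the proportions of the two types if individuals are assigned accurately.

One concern is that STRUCTURE could impose groups through its assumption of linkage equilibrium within populations. Clonal lineages or continuous gradients can indeed produce misleading clusters. Here, however, the types are stipulated to be distinct and internally recombining, which closely matches the model. Twenty-one loci should separate them clearly, and the pooled sample contains about 124 of one and 66 of the other, enough to characterise both. Without location labels, geography cannot enter through the prior.

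A second concern is whether measurement errors really cancel between continents. A common size standard and pooled analysis put both on the same scale, but null alleles or imperfect assignment could affect one type more, and the continents contain different amounts of each. Even so, assigning 5% of every isolate's membership to the wrong cluster would only change 50% and 80% to 50% and 77%. Erasing the contrast would require nearly uninformative assignments, which is implausible with strong differentiation.

The analysis should therefore support two clusters, both present on both continents, with average memberships near 0.50 and 0.50 on the first and 0.80 and 0.20 on the second, once cluster labels are aligned across runs. The gap should be about 30 percentage points, with a sampling standard error of roughly seven. Individual isolates should mostly belong strongly to one cluster, so the first continent's even average reflects a mixture of types rather than hybrids.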